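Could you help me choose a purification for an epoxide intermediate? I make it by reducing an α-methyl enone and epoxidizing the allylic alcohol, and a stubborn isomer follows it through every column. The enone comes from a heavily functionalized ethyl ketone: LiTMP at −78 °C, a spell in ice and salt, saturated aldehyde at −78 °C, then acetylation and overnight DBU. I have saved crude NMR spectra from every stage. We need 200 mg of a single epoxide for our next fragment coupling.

Isomeric epoxides can arise from an E/Z mixture carried through reduction and stereospecific epoxidation, and yours may trace back to the ice and salt. Ketones like this, enolized above −30 °C, can yield enone that is about one-quarter Z. Overnight DBU does not guarantee convergence on E, and a better column would only recover what remains.

1. Reopen the crude enone spectrum. Integrate the E β-vinyl resonance around δ 6.6 against any upfield Z partner. Verify E through an NOE between the α-methyl and γ-protons. If Z is absent, examine facial selectivity in the later reactions.
2. If Z is present, fix the enolization. Use 2 equivalents of LiTMP in THF for half an hour at −78 °C, let the contents reach only −50 °C for 20 minutes, and chill to −78 °C again before adding aldehyde. Measure inside the flask.
3. Try this on a little ketone and judge it after elimination, since the evidence covers few substrates.
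4. Separate any remaining enone stock before reducing it, allowing for the loss of at least a quarter.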